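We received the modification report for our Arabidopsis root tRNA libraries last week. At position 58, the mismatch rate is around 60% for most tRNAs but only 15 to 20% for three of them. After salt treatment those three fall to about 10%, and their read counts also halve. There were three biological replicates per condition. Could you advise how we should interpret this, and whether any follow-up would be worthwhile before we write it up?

The result suggests that both the methylation and relative abundance of these three tRNAs fall under salt. It is worth following up, but it does not show that they carry less m1A58 than the rest. Reverse transcriptase can read m1A as an ordinary A, and how often may differ between sites even with similar flanking bases. Either 60% or 15 to 20% could therefore represent heavy modification, so the change within each tRNA is your stronger evidence, though only semi-quantitative.

I would first ask for three checks on the existing data:

- Confirm the identity and mapping of the three. Organellar tRNAs have different modification patterns, and reads pooled from related genes, precursors or fragments can dilute the signal. Repeat the analysis with confidently assigned, mature reads ending in CCA.
- Count reverse transcription stops as well as mismatches. Stops at position 58 give very short cDNAs that are often discarded, lowering both mismatch rate and read count. Check that the other tRNAs hold steady and that treatments were not prepared in separate batches.
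- Examine each replicate. You want several hundred reads at the site, a consistent fall tested across biological replicates, and abundance changes that survive normalisation in something like DESeq2.

If the result holds, I would do two experiments. Run northern blots for the three tRNAs and an unchanged one, using about 2 to 5 µg of total RNA per lane and 5S rRNA as a loading control. This tests the halving without reverse transcription and reveals any cleavage fragments. Place the probes away from position 58, since m1A weakens hybridisation. Then check the methylation change by primer extension, with and without AlkB treatment. If you need absolute levels or comparisons between tRNAs, use LC-MS on individually purified tRNAs, since primer extension also misses bypassed m1A and calibration on short oligos may not transfer to native tRNA.

Be cautious about concluding that lost methylation causes degradation. There is precedent, particularly for initiator methionine tRNA, but selective decay of unmethylated molecules would by itself raise the mismatch rate among the survivors. Without further experiments, I would report "reduced m1A58-associated misincorporation and lower relative read abundance under salt stress".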